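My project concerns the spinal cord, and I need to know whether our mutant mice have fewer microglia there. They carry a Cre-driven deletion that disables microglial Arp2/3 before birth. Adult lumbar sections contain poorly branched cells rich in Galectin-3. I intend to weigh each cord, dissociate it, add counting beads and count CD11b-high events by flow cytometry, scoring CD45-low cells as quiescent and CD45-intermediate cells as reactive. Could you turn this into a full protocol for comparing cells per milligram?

Counting only CD11b-high events could make marker loss look like cell loss. In brain, microglia deprived of Arp2/3 during development can separate into CD11b-high and much dimmer populations, both CD45-low despite reactive histology. Your scheme could therefore undercount the mutants and mislabel those it finds as quiescent. The evidence is confined to one model, so treat the pattern as something to test in cord.

1. Prepare weighed, matching segments from mutants and Cre-only controls side by side. Add a known number of beads to each whole sample after the final wash.
2. Begin with viable CD45-positive singlets, then exclude CD3, CD19, Ly6C and Ly6G. Leave P2RY12 and TMEM119 out of the definition because they too may be reduced.
3. Examine CD11b all the way down to background, which you locate with a fluorescence-minus-one tube. This step matters most for your count.
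4. If there are two populations within the CD45-low band, count both. Recovered cells per milligram equal (low events + high events) × (beads added/beads acquired)/tissue mass in milligrams.
5. Give each animal's total, its fraction low/(low + high), and the CD45 and CD11b intensities of each population. Measure any CD45 shift, but judge reactivity from your tissue markers.
6. Co-stain cord sections for CD11b, IBA1 and nuclear PU.1. Use IBA1 as the reference only if it agrees with PU.1 in both genotypes, and otherwise use parenchymal PU.1-positive cells. Count reference cells first and score their CD11b second. Expect the percentages to differ from flow, since sensitivity differs.
7. If the dim cells need further characterization, sort both populations for bulk sequencing, or all CD45-positive cells for single-cell sequencing. Their origin would require fate mapping.

Conclude that microglia are depleted only if both the combined flow count and the density in sections support it.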